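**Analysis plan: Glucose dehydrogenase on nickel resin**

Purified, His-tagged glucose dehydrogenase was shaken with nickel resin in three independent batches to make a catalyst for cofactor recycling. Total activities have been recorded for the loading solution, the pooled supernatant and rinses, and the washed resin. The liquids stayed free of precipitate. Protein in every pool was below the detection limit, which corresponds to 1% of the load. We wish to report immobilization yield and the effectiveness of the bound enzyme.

**Choice of calculation.** Activity depletion overstates binding when agitation with a carrier inactivates enzyme that remains in solution. This matters most when much of the enzyme stays unbound, and both figures must then come from protein depletion. In these batches, over 99% of the protein left the liquid without precipitating. There is no appreciable pool of dissolved enzyme, active or inactive, to mistake for bound enzyme. We will therefore use the standard activity balance.

**Outcomes.** Let A₀ be the total activity offered, A₁ the total in the supernatant and rinses, and A_obs the total on the washed resin, all assayed under identical conditions. Yield will be calculated as (A₀ − A₁)/A₀, and effectiveness as A_obs/(A₀ − A₁).

**Reporting.** We will calculate each outcome separately for each batch and give the mean and standard deviation, together with activity per gram of resin. The protein detection limit will be stated beside the yield. Any shortfall in effectiveness will be read as a property of the immobilized preparation.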